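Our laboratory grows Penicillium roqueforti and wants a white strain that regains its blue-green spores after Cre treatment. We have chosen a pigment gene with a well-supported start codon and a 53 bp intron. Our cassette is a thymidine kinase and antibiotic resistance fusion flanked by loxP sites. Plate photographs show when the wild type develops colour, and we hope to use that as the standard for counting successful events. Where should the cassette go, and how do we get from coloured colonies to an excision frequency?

A colony is counted only if two things happen: the cassette leaves, and the resulting allele makes enough pigment by scoring day. With negligible background, it follows that

apparent frequency = true excision frequency × fraction of excisants passing the colour threshold.

Colour measures excision only when the last term is near one. That term depends on the scar, which is the remaining 34 bp loxP plus cloning sequence outside the sites.

In a 53 bp intron, the scar is a large addition, and its 13 bp inverted repeats can pair near the splice signals. Disturbed splicing is an unproven explanation, but pigment can come late and stay faint even when those signals are preserved. Just upstream of the start codon, the scar can be nearly neutral. Since the full cassette can block the gene from either site, the upstream site is the better choice.

1. Join the homology arms about 7 bp before the start codon, with nothing deleted.
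2. Arrange the loxP sites as direct repeats. Draft the excised sequence, remove unnecessary cloning bases, and orient the scar to avoid an extra start codon.
3. Purify a correctly targeted transformant and confirm that it is white.
4. Expose protoplasts to Cre protein and select on fluorodeoxyuridine. Try about 60 µg/L, adjusting for your species, and measure background without Cre.
5. Distinguish the three alleles using two flanking primers and an internal one. Excisants give the wild-type length plus the scar, which separates them from leftover wild-type nuclei. An accompanying cassette band suggests mixed nuclei.
6. Culture several verified excisants, wild type and the white parent from equal inocula. Use colour onset and intensity to pick a day and threshold that pass the excisants and exclude the parent.

The last step also tests the placement in your gene. The supporting evidence is slight and other labs have seen mixed results, so the advantage may not hold everywhere.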